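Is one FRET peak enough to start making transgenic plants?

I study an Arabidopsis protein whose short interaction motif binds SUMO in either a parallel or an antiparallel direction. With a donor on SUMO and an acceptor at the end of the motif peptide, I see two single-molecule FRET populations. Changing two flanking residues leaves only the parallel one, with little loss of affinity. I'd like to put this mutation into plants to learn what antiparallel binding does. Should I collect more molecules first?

Your acceptor sits on an end of the peptide that meets a different patch of SUMO in each direction, and your plants won't have it. It could penalize antiparallel binding enough to make a weak mutation look complete, while leaving both wild-type populations visible. Without dye, the mutant might even bind mostly antiparallel. Parallel binding can preserve the affinity, and more molecules would only sharpen a biased estimate.

Compare the mutant complex with and without dyes by an independent method. NMR could work, provided you can assign separate signals to the two orientations and quantify them. Use matching conditions, and ideally run wild type both ways too. Wild type alone won't settle it, because dye and mutation effects need not be additive.

For each antiparallel fraction f, compute the odds f/(1−f). The labeled-to-unlabeled odds ratio tells you what the dyes did. The mutant-to-wild-type ratio, both unlabeled, tells you what your substitutions did. Relocating the acceptor is a useful extra check. Make the plants once the unlabeled mutant shows little enough antiparallel binding for your question.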